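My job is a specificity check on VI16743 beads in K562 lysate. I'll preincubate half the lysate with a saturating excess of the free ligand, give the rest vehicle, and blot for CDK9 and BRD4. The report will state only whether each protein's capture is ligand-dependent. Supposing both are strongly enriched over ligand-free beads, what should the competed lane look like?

A non-kinase beside its usual partner invites an assumption about which is holding the bead. Such a protein may have its own pocket for the compound, and then calling it a passenger loses a target. VI16743 enriches BRD2, BRD3 and BRD4, probably through their bromodomains, so I would call BRD4 a putative direct binder if the report assigned routes.

It assigns none, and both routes predict the same lane. If BRD4 binds the ligand, the excess fills its pockets. If it rides on CDK9, it leaves when CDK9 does. I expect both bands to fade, so I'll run the two lanes as planned and report any competed protein as ligand-dependent.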